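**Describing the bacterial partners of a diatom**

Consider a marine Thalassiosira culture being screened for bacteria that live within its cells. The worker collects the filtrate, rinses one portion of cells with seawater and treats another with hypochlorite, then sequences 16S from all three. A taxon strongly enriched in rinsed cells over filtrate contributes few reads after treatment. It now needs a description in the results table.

Enter it as "closely associated, location unresolved," with its rinsed and treated percentages. Avoid "surface-attached," because even an intracellular bacterium can shrink from about a third of reads to below 5%. Add a footnote that the loss is compatible with attachment, an abundant extracellular stage of an internal symbiont, or bleach damage to internal DNA. Such damage remains unproven, and little is known about differences among hosts. Establish location in your diatom by taxon-specific fluorescence in situ hybridization, using an antisense control and orthogonal confocal views.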